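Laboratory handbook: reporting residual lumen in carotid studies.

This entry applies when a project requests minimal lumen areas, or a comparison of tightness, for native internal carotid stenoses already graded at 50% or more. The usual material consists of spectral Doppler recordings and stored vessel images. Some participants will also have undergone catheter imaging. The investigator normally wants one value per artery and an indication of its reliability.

Always report lesion length alongside velocity. Contrary to what viscous resistance suggests, a long stenosis tends to have a faster jet than a short one of equal area, so velocity alone exaggerates its severity.

1. Confirm eligibility. This procedure is not established for stents, other arteries, near-occlusion, heavy calcification or contralateral stenosis of at least 50%.

2. Log the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s, because the constants assume those units.

3. Measure length (L) in millimetres during diastole, in the view that displays it longest, to limit foreshortening. Include the mildly narrowed ends, since total length tracks velocity slightly better. Take most care over this step. Duplex lengths need a second reader because they are an unvalidated substitute for angiographic ones.

4. Compute area (A) in mm² from both A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). These follow from velocity rising roughly linearly with L/A. Repeat the measurements if the results diverge widely, as an input may be wrong.

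5. Withhold an estimate when its denominator is zero or negative, which affects at least one lesion in four. Treat values near that boundary as unstable. Reject any area above the normal distal lumen as implausible.

6. Annotate lesions shorter than about 7 mm, because the length effect is not evident in them.

7. Verify the procedure locally, because it has not held in every laboratory. Where reference imaging exists, refit velocity against L/A and reassess the cutoff. Use intravascular ultrasound or densitometry for area, since a circle calculated from diameter can lose nearly half of it. Use angiography for length, since intravascular probes move with the heartbeat. In patients reserved for testing, require better accuracy than velocity alone and no error trend with length.

8. Label every area as approximate. Most variation in velocity remains unexplained, so the result must never determine treatment by itself.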